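When does "nothing yet" become "nothing"? Parasitologists count surviving *Toxoplasma* by the bare patches it makes in a sheet of host cells. But a patch takes growth as well as survival. A mutant that tolerates a drug while multiplying slowly leaves none by day seven, and plenty by day twelve.

Veterinary laboratories sort *Campylobacter fetus* into types by whether it gives off a gas that darkens a paper strip. They normally look on day three. Some isolates need five days, and go into the records as unable to make it. In both cases, the brisk organisms have fixed the closing time.

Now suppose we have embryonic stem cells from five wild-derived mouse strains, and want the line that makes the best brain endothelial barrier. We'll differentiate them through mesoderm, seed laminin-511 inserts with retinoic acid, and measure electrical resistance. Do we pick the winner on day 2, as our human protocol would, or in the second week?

Notice that five unfamiliar lines would be sitting an exam timed for human cells. Low resistance is our missing patch, our pale strip. On day 2 we might reward whichever line starts fastest and throw out the one that ends tightest.

I can't promise that for these strains. But in the mouse line for which we have figures, resistance is about 140 Ω·cm² on day 3 and 350–400 by day 7, and nobody knows why it takes so long. So decide in the second week. Change the medium every day, keeping retinoic acid at 10 µM, and measure through day 11, longer if a line is still climbing. Compare plateaus, which you should look for around days 5–10. And start with collagen IV at 80 µg/mL plus fibronectin at 20, because in that known line it gives more than twice what laminin-511 does.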